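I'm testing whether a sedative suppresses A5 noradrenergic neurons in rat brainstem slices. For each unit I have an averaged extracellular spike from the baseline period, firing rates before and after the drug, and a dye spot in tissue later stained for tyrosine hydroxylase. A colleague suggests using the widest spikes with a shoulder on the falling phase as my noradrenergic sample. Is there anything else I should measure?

Best answer: Yes, measure how late the trough falls relative to the first phase. The shoulder, or notch, can be absent from noradrenergic cells, and your widest spikes may include ordinary ones that are simply stretched.

With the large peak facing up, start both clocks at spike onset. Stop D2 when the falling trace crosses zero, and stop D3 at the following minimum. Your score is D3/D2. Stretching a whole waveform by a third leaves that score unchanged, whereas delaying just the trough increases it. Scores around 1.5 are ordinary, and those beyond about 1.7 suggest a candidate.

The threshold is only a tentative guide from A7 in intact rats, using glass electrodes at 0.3–3 kHz, so check whether it transfers to A5 slices. Filter uniformly, hide the drug results, and look for a gap in the scores. Cut there if one exists, and otherwise turn to labeling individual cells.

Use your baseline averages, since firing rate can shift the score slightly. Accept a candidate as putatively noradrenergic only when its spot falls among stained neurons.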